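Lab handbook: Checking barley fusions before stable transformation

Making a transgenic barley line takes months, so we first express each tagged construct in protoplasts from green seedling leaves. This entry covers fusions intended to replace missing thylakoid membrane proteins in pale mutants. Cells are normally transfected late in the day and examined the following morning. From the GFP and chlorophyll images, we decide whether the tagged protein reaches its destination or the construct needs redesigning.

Incubate a plate in light before rejecting any construct. Darkness can leave an imported thylakoid protein in the stroma, making a sound fusion look defective.

1. Raise seedlings with 12 hours of light overnight and 12 hours of darkness by day. Matching incubation to their daytime favors healthy protoplasts.
2. Include an inner envelope marker and prepare a soluble stromal control. The first distinguishes envelope from stroma, and the second shows whether light changes overlap indiscriminately.
3. Divide each washed sample in W5 between growth lighting and darkness for 12 hours at 22 °C. This is the decisive step, and both plates matter because the effect rests on a single Arabidopsis protein.
4. Measure correlation with chlorophyll and the envelope marker in around 16 cells per plate. Chlorophyll values approaching 0.7 suggest thylakoids, whereas stroma gives almost none.
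5. Judge by the illuminated plate when the fusion shifts and the stromal control does not, since darkness has then held up delivery. Otherwise, matching plates are equally usable. Confirm insertion biochemically, as overlap demonstrates only association.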